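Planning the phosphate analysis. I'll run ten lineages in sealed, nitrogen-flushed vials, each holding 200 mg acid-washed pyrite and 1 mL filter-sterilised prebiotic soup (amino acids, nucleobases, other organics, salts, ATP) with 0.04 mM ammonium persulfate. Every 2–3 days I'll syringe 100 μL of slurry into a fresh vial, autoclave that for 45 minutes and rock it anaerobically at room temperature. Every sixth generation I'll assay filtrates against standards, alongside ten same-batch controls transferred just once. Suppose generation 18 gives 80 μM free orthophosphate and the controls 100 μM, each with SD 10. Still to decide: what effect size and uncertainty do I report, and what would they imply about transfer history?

I'll start with what differs between the final vials besides their history. Autoclaving hydrolyses some ATP, and pyrite and its oxidation products can bind phosphate, so the reading reflects release minus removal. Both groups get the same fresh reagents and heating, though, so those contributions should cancel when they are run together for the same final interval.

Would passive carryover cancel too? Each transfer brings about a tenth of the old slurry, and the controls also receive one. The groups therefore differ only in older material, roughly 1% of the final vial. That fraction would need to account for a 20 μM deficit, equivalent to roughly 2 mM before dilution, which is implausible for simple carryover at these phosphate levels. Repeatedly heated ATP would also tend to raise phosphate in the long lineages. A little aged mineral would have to be a disproportionately strong sorbent, despite its previous exposure to phosphate.

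I also wonder about microbes building up over the transfers and consuming phosphate. But each sealed vial is autoclaved for 45 minutes after receiving its inoculum, which breaks any living lineage at every generation, so I can dismiss that.

With ten independent vials per group, the standard error of the difference is the square root of (100/10 + 100/10), or 4.5 μM. On 18 degrees of freedom, the 95% margin is 9.4 μM.

I would report free orthophosphate as 20 μM lower after serial transfer, with a 95% confidence interval of about 11 to 29 μM. That is a 20% reduction, or two standard deviations, with p around 0.0003. It supports an effect of transfer history beyond simple dilution. It does not by itself distinguish slower ATP hydrolysis from greater sorption, precipitation or incorporation, or establish self-propagation. I would show generations 6 and 12 alongside it to indicate whether the gap builds over time.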